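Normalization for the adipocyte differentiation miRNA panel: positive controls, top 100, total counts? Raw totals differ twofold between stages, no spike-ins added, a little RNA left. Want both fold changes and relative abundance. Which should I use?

Use top 100 normalization for the fold changes, after removing probes near background. Positive controls don't correct for RNA input or ligation, and total counts can be dominated by a few miRNAs that change during differentiation. None of the three gives true relative abundance, because each probe has its own efficiency, which cancels only when you compare the same miRNA across samples.

Check the twofold difference first. If the positive controls track the totals, it's hybridization or lane variation. If only the ligation controls do, suspect inhibitors, and clean up the affected RNA before any rerun. If both are steady, look at the mRNA housekeepers and requantify by fluorometry for an input difference. Should input match too, see whether a few miRNAs explain the gap or the whole distribution has shifted.

Top 100 assumes most of those miRNAs are stable, so it would erase a real global shift. Report changes as relative to the expressed miRNA pool, and check that the main hits survive median ratio normalization. Spike-ins added now can't recover extraction losses or per-cell amounts.

For abundance, spend the remaining RNA on RT-qPCR or digital PCR of five or so leading miRNAs, calibrated against synthetic standards, at about 10 ng per RT. Include a stable candidate to test the normalization. Add any miRNA you expected to be abundant that read near background, since a missed one inflates every other share. Without that follow-up, label the ranking as normalized counts and avoid percentages of total miRNA.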